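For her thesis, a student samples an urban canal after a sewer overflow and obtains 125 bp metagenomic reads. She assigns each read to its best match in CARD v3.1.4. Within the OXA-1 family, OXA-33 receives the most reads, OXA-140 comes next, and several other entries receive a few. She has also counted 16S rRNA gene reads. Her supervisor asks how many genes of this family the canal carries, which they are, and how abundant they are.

**Question 1. Do the two leading names establish two genes?**

They do not. A search that keeps one hit reports a winner even when several references fit equally well. She should first align the reported references against the whole family, looking at length as well as identity. In this release, the 768 bp OXA-33 entry and the 705 bp OXA-140 entry are identical throughout to parts of the 831 bp OXA-4 gene. She should merge them, with OXA-4 as the candidate regardless of its own rank. Any other allele that wholly contained an entry would also remain a candidate. Choosing OXA-1 because it is the familiar member would disregard what the references show.

**Question 2. What would justify naming the allele?**

She needs a complete gene that distinguishes it. She should repeat the search with tied best hits retained and divide the number of tied reads by the total for the family, which shows how ambiguous the labels are. She should then assemble each sample, predict genes and compare them with full-length references. Reference coverage and runner-up hits matter, since a partial entry can also show 100% identity.

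Finally, she should map the reads back as nucleotides and look for even coverage and agreement wherever the alleles differ. Assembly can conceal a minority allele, and one with independently supported differences counts separately.

**Question 3. How should she report abundance?**

Using only the OXA-33 row would omit reads from the same gene that landed under other names. If OXA-4 alone is supported, she counts each read once against it and calculates copies per 16S rRNA gene as (gene reads / 831) / (16S reads / 16S length in bp). She reports one gene, giving its family, allele and merged labels. If it will not assemble, she reports an OXA-1 family gene, most likely OXA-4, and names the partial entries that detected it.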